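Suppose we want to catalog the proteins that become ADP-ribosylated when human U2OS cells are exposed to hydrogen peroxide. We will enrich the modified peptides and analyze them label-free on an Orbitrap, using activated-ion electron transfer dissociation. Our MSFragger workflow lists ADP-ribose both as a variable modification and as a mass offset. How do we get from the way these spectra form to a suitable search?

Begin with a peptide of mass M carrying a modification of mass m. Its precursor weighs M + m. A backbone fragment that spans the site, and would weigh f unmodified, appears at f + m if the group survives. If the group leaves, the fragment appears at f or carries a small remainder.

A variable modification predicts the surviving form, while a labile offset lets the precursor carry mass that the fragments have lost. A hybrid search offers both descriptions.

Offering both is not always best. For human phosphopeptides in Orbitrap HCD at NCE 35–37, where much of the phosphate is lost, removing the variable modification gives more matches.

These spectra, however, will come from activated-ion electron transfer dissociation, which cleaves the backbone while largely leaving ADP-ribose attached. The f + m ions are therefore useful evidence, and a fully labile search finds fewer matches in such data than a hybrid or conventional one.

Keep ADP-ribose as a variable modification alongside the offset, run the existing workflow, and filter to 1% FDR as usual.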